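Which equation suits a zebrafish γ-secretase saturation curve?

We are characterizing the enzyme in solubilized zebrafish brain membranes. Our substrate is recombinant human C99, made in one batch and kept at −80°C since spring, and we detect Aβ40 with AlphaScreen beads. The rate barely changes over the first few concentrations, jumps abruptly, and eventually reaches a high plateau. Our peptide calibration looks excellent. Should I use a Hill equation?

Curves like this can arise when stored C99 is used with a bead readout. The likely explanation is that Aβ aggregates, perhaps together with C99, so donor and acceptor beads bind different molecules in one clump. That inflates the signal most where product is scarce. The plateau can remain high, and synthetic peptide calibrations do not reproduce the effect. A Hill fit could therefore mistake an artifact for cooperativity.

The most useful change is to repeat the titration with C99 that you have just eluted, neutralized and quantified. Read the plate promptly. Also make serial dilutions of several low-substrate reactions, calibrating each against standards containing the same C99 concentration. Multiply each result by its dilution factor and check that the answers agree within replicate error.

Fit passing data to v = Vmax[S]/(Km + [S]), and consider cooperativity only if the shape recurs with fresh substrate. The storage effect is a qualitative observation from one laboratory, so run your old batch alongside to see whether it explains your curve.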